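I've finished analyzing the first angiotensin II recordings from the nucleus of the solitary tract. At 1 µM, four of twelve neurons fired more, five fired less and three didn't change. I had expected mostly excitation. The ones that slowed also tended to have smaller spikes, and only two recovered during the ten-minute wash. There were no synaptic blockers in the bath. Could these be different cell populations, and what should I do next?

They could be, since the nucleus is heterogeneous, but smaller spikes and poor recovery make me suspect rundown or depolarization block first. Excitation of neighboring GABAergic neurons could also explain the slowing.

1. Recheck those five cells. Rising access resistance or baseline drift suggests deterioration, depolarization with broadening spikes suggests block, and reversible hyperpolarization suggests real inhibition.
2. Repeat with 10 µM NBQX, 50 µM D-AP5 and 10 µM gabazine. Try 100 nM angiotensin II once per slice, wash for twenty minutes and interleave vehicle recordings. If spikes shrink, restore the baseline voltage, which should relieve block.
3. Test surviving responses against 10 µM losartan for AT1 dependence.

If both directions persist in stable cells, different populations become plausible, and comparing TH and GABAergic neurons would be worthwhile.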